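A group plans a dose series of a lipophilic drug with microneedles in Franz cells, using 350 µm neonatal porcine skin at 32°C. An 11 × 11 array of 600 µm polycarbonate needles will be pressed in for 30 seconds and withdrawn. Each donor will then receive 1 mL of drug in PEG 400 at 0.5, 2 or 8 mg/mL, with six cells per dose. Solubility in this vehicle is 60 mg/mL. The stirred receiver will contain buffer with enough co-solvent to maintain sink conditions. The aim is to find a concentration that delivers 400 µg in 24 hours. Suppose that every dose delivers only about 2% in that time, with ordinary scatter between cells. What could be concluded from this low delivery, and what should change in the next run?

Two percent sounds like failure, but your target is a mass. The donors contain 500, 2,000 and 8,000 µg, so 2% corresponds to 10, 40 and 160 µg. Delivery would be proportional to concentration, as expected for diffusion from a barely depleted reservoir.

Could something be capping it? Donor solubility is not, since 8 mg/mL is well below 60. A saturated receiver or pathway would make the percentage fall with dose, while a fixed loss to binding would hurt the lowest dose most. Neither fits a constant fraction, and erratic needle insertion should produce unusually wide scatter.

PEG 400 deserves more thought. It holds a lipophilic drug well, reducing partitioning into skin, and it can draw water from the tissue and perhaps narrow the channels. Those effects may explain the low fraction, but they are already included in the measured slope and need not prevent you reaching the target. Water entering the donor could, however, lower solubility enough to matter at higher concentrations.

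The needles are also longer than the skin is thick, so some might perforate it. That would tend to raise delivery, so it cannot explain a low result, although it would limit extrapolation to living skin. Without untreated skin, you could not say how much the needles contribute.

I would conclude that the doses were too low and change only the concentration. The slope is 160 µg divided by 8 mg/mL, or 20 µg per mg/mL, so the target requires 400 divided by 20, or 20 mg/mL. Run 15, 20 and 30 mg/mL with six cells each.

I expect about 400 µg at the middle dose and am fairly confident, although this extrapolates beyond your tested range. As a precaution, inspect the donors at 24 hours for volume gain and crystals, since precipitation is the likeliest way for proportionality to fail.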